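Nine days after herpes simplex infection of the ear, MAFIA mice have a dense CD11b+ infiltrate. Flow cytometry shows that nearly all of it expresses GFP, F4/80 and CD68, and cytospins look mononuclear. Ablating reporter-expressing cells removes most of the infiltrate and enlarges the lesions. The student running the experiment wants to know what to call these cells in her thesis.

Start with how the ear fills. Ly6C+Ly6G− monocytes enter infected skin, but a Ly6C+Ly6G+ population can follow and become the majority in the second week. These later cells can be GFP+, F4/80+, CD68+ and mononuclear, although their lack of CX3CR1 reporter expression makes monocyte origin unlikely.

Consider a mixture of just these two populations. Let p be the Ly6G+ share, and let a and b be the probabilities that a Ly6G+ cell and a monocyte, respectively, show all four features. Then:

Observed positive fraction = p × a + (1 − p) × b.

When a and b both approach 1, the result approaches 1 for any p. Agreement among the features thus says almost nothing about composition, and p must be measured directly.

1. Restain fresh digests with Ly6C and the Ly6G-specific clone 1A8 included. RB6-8C5 recognizes both molecules and is unsuitable.
2. Remove doublets and cells bearing CD19, CD90 or NK1.1, then select CD11b+ events.
3. Divide these by Ly6G and Ly6C before assessing the other markers against fluorescence-minus-one controls.
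4. Subtract the Ly6G+ percentage from 100%. This gives the largest possible conventional monocyte/macrophage share, as the remainder may include eosinophils and dendritic cells.
5. Test uncertain subsets with a CX3CR1 reporter, in different animals if it also uses GFP. Do not substitute surface CD115, which may be undetectable after digestion.
6. Sample across the response, for example on days 3, 5, 9 and 12.
7. Recount both subsets after ablation, which can remove both, and compare lesions with anti-Ly6G and isotype groups.

The full pattern comes from a single viral model, so her ears may contain few Ly6G+ cells. Until she checks, she should write "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology." "Predominantly monocytes/macrophages" requires that most also be Ly6G−.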